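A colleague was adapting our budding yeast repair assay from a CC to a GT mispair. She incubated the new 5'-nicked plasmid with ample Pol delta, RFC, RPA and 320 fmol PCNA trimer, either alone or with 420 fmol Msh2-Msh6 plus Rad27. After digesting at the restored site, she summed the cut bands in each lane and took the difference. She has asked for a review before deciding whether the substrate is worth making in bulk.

Repeat the assay with a reaction containing Msh2-Msh6 but no Rad27, and measure repair against that. Her subtraction assumes that Pol delta displaces strands equally in both tubes. On a CC substrate, however, her ratio of about 1.3 Msh2-Msh6 per PCNA trimer would leave almost no displacement product. The inhibition comes from PCNA interaction and persists without mispair binding. Yield drops to nearly nothing and rises again with nuclease, so two similar lanes can conceal substantial repair, and she might discard a good substrate.

She should also reexamine the bands. Polymerase-only product carries a flap that retards one fragment, while mature product gives both predicted sizes. Total cutting and mature product belong in separate columns. A Rad27-only addition is worth including because it can generate normal fragments without Msh2-Msh6.

The ratio is not established for GT, so she should titrate Msh2-Msh6 without nuclease and check that extra PCNA reverses any loss. That loss would not demonstrate GT recognition, which requires comparing complete reactions containing normal Msh2-Msh6 and a mispair-binding mutant.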